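A promoter that drives a strong reporter signal in cotton seedlings is easily taken to be naturally active. Yet the Agrobacterium that delivers the reporter also provokes wound-responsive genes, which may inflate the reading. Strains giving more signal provoke more, though why strains differ in signal is unknown.

The error can run downward too. Primary vascular cells often express plasmids feebly, probably because they sense foreign DNA and defend against it. Temporarily inhibiting that defence improves expression. In each case, the measurement includes the cells' answer to the procedure.

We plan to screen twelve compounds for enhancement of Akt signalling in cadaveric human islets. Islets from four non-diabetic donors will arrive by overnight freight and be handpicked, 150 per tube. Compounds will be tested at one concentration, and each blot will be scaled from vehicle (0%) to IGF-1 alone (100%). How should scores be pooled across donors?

Pooling presupposes a usable scale. Isolation and freight, like infection and transfection, may raise stress signalling and depress the wanted response. If IGF-1 barely exceeds vehicle, the denominator approaches zero and noise produces spectacular hits. Since no gentler delivery can be chosen after arrival, the vascular remedy is the closer model.

Islets from non-diabetic donors can indeed be resistant to insulin and IGF-1. Part of the reason is chronic mTOR/S6K1 feedback on IRS proteins, possibly of handling origin. Laboratories report differing results, so check each donor.

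Include a positive control of 100 ng/mL IGF-1 with the mTOR-lowering agent MSDC-0160 for 90 minutes, using the lowest of 10, 20 or 50 µM that raises both Thr308 and Ser473. Test every compound with and without IGF-1, because sensitizers may look inactive alone. Then express phospho-Akt over total Akt relative to each donor's vehicle, and pool those ratios.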